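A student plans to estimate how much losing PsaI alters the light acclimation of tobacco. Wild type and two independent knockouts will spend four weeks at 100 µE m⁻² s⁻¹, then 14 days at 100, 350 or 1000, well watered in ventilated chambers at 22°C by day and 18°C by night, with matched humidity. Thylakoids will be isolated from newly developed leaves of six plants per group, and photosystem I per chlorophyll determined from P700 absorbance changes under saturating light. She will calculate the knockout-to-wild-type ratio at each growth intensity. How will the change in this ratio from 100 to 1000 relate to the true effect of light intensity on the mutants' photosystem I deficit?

The lamps deliver heat as well as photons, so a heat-sensitive mutant could appear light-sensitive. At 1000 µE m⁻² s⁻¹, however, well-watered, transpiring leaves in moving 22°C air should be at most a few degrees warmer than their surroundings, as a rough estimate. Heat damage in tobacco generally requires temperatures in the middle thirties or above, and photosystem I is comparatively heat tolerant. Both genotypes also receive the same warming. Losing PsaI would have to create severe instability in the middle twenties for this to explain the result, which is unlikely.

Isolation exposes the membranes to grinding, buffers and washes, and the assay may add detergent. These could loosen peripheral subunits from a complex lacking PsaI, or remove soluble electron donors. However, P700 is bound within the PsaA/PsaB core, and its fully reduced to fully oxidised signal, measured with the usual added donor and acceptor, depends little on those components. Saturating light removes the influence of antenna size. A constant proportional handling loss would also cancel when the ratios are compared as a fold change, so distortion would require damage specific to high-light mutant membranes, which there is little reason to expect.

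Finally, solvent extraction counts all chlorophyll, including that of photosystem I itself. General antenna shrinkage in bright light cancels against wild type, but lost photosystem I slightly reduces the denominator. If it holds roughly 30% of the chlorophyll, a 20% loss per leaf area would appear as about 15% per chlorophyll. This preserves the direction and matters only if the result is restated per area.

The change in ratio should therefore track the true effect of growth light on the deficit in photosystem I per chlorophyll. A fall from 100 to 1000 in both knockouts would mean that brighter light worsens the deficit in newly developed leaves, while a steady ratio would indicate little effect.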